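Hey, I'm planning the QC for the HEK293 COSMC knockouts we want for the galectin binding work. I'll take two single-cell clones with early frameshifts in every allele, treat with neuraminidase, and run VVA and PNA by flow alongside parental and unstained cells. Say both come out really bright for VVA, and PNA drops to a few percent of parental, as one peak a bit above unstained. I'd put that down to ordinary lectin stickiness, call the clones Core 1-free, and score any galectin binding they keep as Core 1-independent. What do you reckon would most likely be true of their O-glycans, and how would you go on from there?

Early frameshifts in every allele of two clones make surviving COSMC function unlikely, and a single PNA peak argues against contaminating parental cells. Bright VVA tells me Tn is abundant, but it would look much the same whether 90% or 100% of the chains were truncated.

So the claim rests on the residual PNA. Desialylated parental cells probably carry millions of Core 1 sites, and a few percent could mean tens of thousands or more per cell. PNA binding also depends on multivalency, so sparse sites may be underreported. Stickiness or weak binding to other exposed galactose is possible, but unstained cells only measure autofluorescence and cannot distinguish either from real Core 1.

Is there a route to making any? COSMC is the chaperone, and the enzyme, C1GALT1, is still being translated. Most will misfold, but if even a small fraction folds unaided and reaches the Golgi, it meets a large supply of Tn acceptor and turns over repeatedly. That would give a uniform, dim peak in both clones, just as described.

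I therefore expect mostly Tn, some sialyl-Tn, and, more likely than not, a little real Core 1, possibly extended to Core 2. Much of the retained galectin binding will probably be to N-glycans, but these clones alone couldn't show that all of it is Core 1-independent.

I'd call them Core 1-depleted and knock out C1GALT1 itself in one of them, then compare neuraminidase-treated PNA staining and galectin binding side by side. If PNA falls further, the residue was real, and the C1GALT1 knockout becomes the line for scoring independence. If it stays put, the background interpretation holds and I'd use the COSMC clones as intended.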